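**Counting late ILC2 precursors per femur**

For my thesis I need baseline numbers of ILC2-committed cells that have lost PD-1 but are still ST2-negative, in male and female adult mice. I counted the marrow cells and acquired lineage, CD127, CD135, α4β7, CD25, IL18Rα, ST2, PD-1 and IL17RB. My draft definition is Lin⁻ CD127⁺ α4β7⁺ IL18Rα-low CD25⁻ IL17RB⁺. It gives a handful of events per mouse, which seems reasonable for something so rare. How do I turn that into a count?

**Accepted answer**

Your draft excludes much of the population you want. Cells turn α4β7 down as they turn IL17RB on, and they hold on to IL18Rα until after ST2 arrives. Your few events may even be ILC2s, about 5% of which are CD25-negative.

Reanalyze the files in this order:

1. Begin with live Lin⁻ singlets that are CD127⁺ CD135⁻.
2. Apply no α4β7 or CD25 restriction.
3. Choose the ST2⁻ IL18Rα⁺ population.
4. Count its PD-1⁻ IL17RB⁺ events, taking cutoffs from fluorescence-minus-one tubes.

Divide that number by all live singlet events, then multiply by the live cells recovered from one femur.

As a check, compare α4β7 on these cells with that on PD-1⁺ IL17RB⁻ progenitors, which should be clearly brighter. Nobody has a precise figure for how many late precursors an α4β7 gate misses, so you cannot rescue the old counts with a standard correction factor. Backgating will show your own loss. Describe the cells as phenotypically defined, since support for this staging is limited and individual commitment would need clonal testing.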